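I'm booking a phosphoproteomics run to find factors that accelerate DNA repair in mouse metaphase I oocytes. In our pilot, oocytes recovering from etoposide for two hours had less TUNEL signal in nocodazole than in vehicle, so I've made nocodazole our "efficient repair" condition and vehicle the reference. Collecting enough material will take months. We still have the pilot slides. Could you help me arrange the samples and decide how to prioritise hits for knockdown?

Check the "efficient repair" label before collecting anything, because it could reverse the meaning of your hit list. Without microtubules, damaged bivalents lose their organisation during recovery and can give little TUNEL signal while still broken, probably because the enzyme cannot reach the ends. Your top candidates could be markers of persistent damage.

First, reopen the pilot slides and count cruciform bivalents in both recovered groups. A structural difference makes the intensity ranking untrustworthy. Normal drug-only or freshly damaged controls will not rescue it, since the change needs both damage and recovery without a spindle.

Second, repeat the pilot with undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Use some for TUNEL, bivalent shape and the fraction of normal SMC3 and SMC4 axes.

Third, put others through alkaline comet assays, where lysis makes enzyme access irrelevant. Include neutral comets if you want double-strand break repair factors, because alkaline conditions also reveal single-strand lesions.

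Fourth, compute (recovered − undamaged)/(freshly damaged − undamaged) for every assay and replicate. Let this fraction remaining decide the design, and keep your label only if comets also favour nocodazole. No established correction can salvage the old intensities.

Fifth, measure the chromosome-to-pole ratio of phosphorylated MDC1. Nocodazole impairs its rise after damage, which argues against accelerated repair. Include taxol as a contrast, since it stabilises microtubules and limits structural disruption.

If tails persist and bivalents are disorganised, rename the condition "recovery without microtubules" and treat vehicle as your repairing group. Collect independent pools of both, with matching undamaged pools to separate out the drug's own effects. Prioritise damage-induced changes that accompany comet-confirmed repair and weaken in nocodazole. These will only be candidates, so assess the knockdowns with comets and chromosome structure too.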